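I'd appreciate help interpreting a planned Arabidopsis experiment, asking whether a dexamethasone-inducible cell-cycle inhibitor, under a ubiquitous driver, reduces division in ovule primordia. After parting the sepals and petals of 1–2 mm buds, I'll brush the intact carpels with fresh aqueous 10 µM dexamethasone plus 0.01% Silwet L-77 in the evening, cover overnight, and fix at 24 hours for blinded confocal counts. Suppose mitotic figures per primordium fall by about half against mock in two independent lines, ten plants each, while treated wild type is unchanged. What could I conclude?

My first thought is whether dexamethasone gets through the carpel wall to every ovule. It is a small, moderately lipophilic molecule, the distance is short, and Silwet and overnight humidity favour uptake. Induction could still be uneven, but uninduced ovules would resemble mock and pull the difference towards zero. Patchiness could therefore complicate a negative result, but it would not create a halving. It only leaves me unsure whether all cells respond partly or some respond fully.

Next I wonder whether the ubiquitous driver could reduce ovule division indirectly, by arresting the surrounding carpel. To explain the whole result, the steroid would have to largely miss the ovules while the wall's arrest halved their mitoses within a day. Direct action of a cell-cycle inhibitor in the ovules is much likelier, although a claim of cell autonomy would need an ovule-specific driver.

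I also consider that mitotic figures are a snapshot, reflecting cell number and time spent in mitosis as well as entry into it. Mitosis would have to run twice as fast to give this result with no loss of divisions, which is implausible for an inhibitor. A large stage mismatch could matter, but similarly chosen buds in two lines make that unlikely. Buds of 1–2 mm may already be forming integuments, so I would report the ovule stage actually seen.

I would conclude that inducing the inhibitor reduces cell division in these young ovules, with about half as many mitoses per primordium at 24 hours. The unchanged wild type argues against an effect of the treatment itself, and two independent lines argue against an insertion-site effect. The halving describes this dose and delivery, and may understate what uniform induction would achieve.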